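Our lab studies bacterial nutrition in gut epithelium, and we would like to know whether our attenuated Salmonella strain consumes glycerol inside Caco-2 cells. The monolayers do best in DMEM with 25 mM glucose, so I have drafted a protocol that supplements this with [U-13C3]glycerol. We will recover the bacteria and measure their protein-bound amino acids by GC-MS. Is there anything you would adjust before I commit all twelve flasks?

The 25 mM glucose stands out. A tenth of that can prevent glycerol from labelling either Listeria or its J774A.1 host cells, with no sign of ill health. The mechanism is unmeasured and Caco-2 cells may behave differently, so spend a few flasks finding out.

Grow the monolayers as usual. At infection, wash and move half into glucose-free medium with 20 mM labelled glycerol and 2 mM glutamine. Give the others the same mixture plus glucose. Keep glucose out of all later solutions for the first group, including any antibiotic medium. Low-glucose DMEM is no substitute, as it still contains about 5.5 mM. Use about six hours as your starting duration to limit starvation, and compare host viability and bacterial counts between groups.

Measure epithelial protein separately from bacterial protein. When both lack label, suspect delivery and draw no conclusion about Salmonella. If label appears only without glucose, use that brief switch for the remaining flasks, remembering that it may exaggerate the bacteria's normal reliance on glycerol.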